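Tyrosine differs from phenylalanine by one hydroxyl group. Swap them in the tail of a bacterial kinase that controls polysaccharide production, and you expect to imitate the unphosphorylated protein. You can get the phosphorylated behaviour instead, probably because that hydroxyl also holds neighbouring subunits together.

Now take the energy sensor AMPK, made in bacteria. Replace one cysteine and it no longer phosphorylates itself at a site that steadies its drug pocket, possibly because oxidation of that cysteine drives the reaction. A working enzyme can then seem deaf to drugs. In both proteins, the residue mattered for something the experimenter wasn't thinking about.

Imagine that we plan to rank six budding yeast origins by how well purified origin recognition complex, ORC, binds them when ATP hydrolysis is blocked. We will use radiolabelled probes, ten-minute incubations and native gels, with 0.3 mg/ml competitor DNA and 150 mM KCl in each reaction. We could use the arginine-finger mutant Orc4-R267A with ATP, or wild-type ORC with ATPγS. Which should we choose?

The first option asks a single substitution to change a single property. When one piece of a protein supports several properties, you measure the combined damage and charge it all to the one you intended.

Here the arginine stands where the tyrosine and cysteine stood, and the extra loss is ATP-stimulated DNA binding. We could get faint bands, an unreliable ranking, and the false impression that origins need hydrolysis to recruit ORC.

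With AMPK you can restore the missing phosphate, but here we should leave the protein unaltered. R267A passes for normal in low-salt footprinting. Under our conditions, ATP raises wild-type binding about sevenfold and mutant binding not at all. So choose wild type with ATPγS, which binds about as well as with ATP. That is established for one origin, so give each of your six an ATP lane too, and compare the fractions shifted.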